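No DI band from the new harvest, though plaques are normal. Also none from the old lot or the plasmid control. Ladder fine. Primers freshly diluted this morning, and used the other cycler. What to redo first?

Redo just the PCR on the plasmid control, with a new primer dilution, on your usual cycler. The plasmid needs no extraction or reverse transcription, so its failure points to the PCR itself, and there is no reason yet to doubt the harvest. This morning's dilution is my first suspect, followed by the other cycler's program.

To tell them apart in one go, set up plasmid reactions with this morning's primers and with the remade ones (or the old working tubes, if any remain), and run each on both machines with a water control. Thaw and mix the stocks fully, and check that you have one forward and one reverse. A 100 µM stock diluted tenfold, then used at 1 µL per 25 µL reaction, gives 0.4 µM.

Failure that follows the primers means you can bin that dilution. If it follows the machine, check the annealing temperature, extension time, cycle number and heated lid, as programs with the same name often differ. If everything works, something was probably left out of the first mix. If nothing does, use fresh polymerase, buffer, dNTPs and plasmid before reordering primers.

Once the control band is back, rerun both lots from your existing cDNA or RNA. Adding them to the remade primer run on the usual cycler could finish the job today.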